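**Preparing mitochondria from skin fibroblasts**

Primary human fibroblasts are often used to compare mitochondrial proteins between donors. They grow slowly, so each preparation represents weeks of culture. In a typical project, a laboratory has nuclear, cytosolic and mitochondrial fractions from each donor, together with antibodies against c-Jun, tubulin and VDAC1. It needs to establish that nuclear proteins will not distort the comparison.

Obtain a histone H3 antibody and use it as the nuclear marker. H3 is a structural part of chromatin, whereas c-Jun and Jun-D also occupy mitochondria in some human cells. Their bands can therefore condemn a clean preparation, and no established percentage cutoff corrects for this. The evidence is fuller for HepG2 than for fibroblasts, so test any proposed substitute alongside H3 in the cultures concerned.

Load matched amounts of the three fractions, about 15–20 µg each. Because H3 migrates near 17 kDa, retain the dye front and preferably use a 0.2 µm membrane. An intense nuclear H3 band must be present for the blot to be informative.

A satisfactory mitochondrial fraction is rich in VDAC1, low in tubulin and essentially blank for H3 after prolonged exposure. Keep such a fraction even when it contains c-Jun. Where H3 is distinct, repeat the clearing spin at about 720 × g for 7 minutes, or disrupt the cells more gently. Other organelles that sediment with mitochondria require their own markers.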